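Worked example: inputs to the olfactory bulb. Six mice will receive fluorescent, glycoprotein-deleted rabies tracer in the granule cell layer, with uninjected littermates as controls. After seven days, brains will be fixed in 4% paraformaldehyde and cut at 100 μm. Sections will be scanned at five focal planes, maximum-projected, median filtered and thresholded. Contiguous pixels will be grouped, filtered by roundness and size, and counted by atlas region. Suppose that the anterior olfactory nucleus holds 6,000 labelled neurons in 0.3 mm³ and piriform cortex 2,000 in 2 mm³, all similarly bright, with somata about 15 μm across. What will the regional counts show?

Let's follow a labelled neuron to its entry in the table. It fills with fluorescent protein, is fixed, and lands in a 100 μm section. A few somata are cut and appear twice, or fall between focal planes, but those effects are similar in both regions and barely move the ratio. With similar brightness, thresholding treats both alike too.

Then we take the maximum projection and leave depth behind. Cells that were well apart vertically can now touch, and grouping contiguous pixels makes them one object. Is that frequent enough to matter?

The anterior olfactory nucleus has 20,000 labelled cells per mm³, so a section projects to 2,000 per mm². Piriform has 1,000 per mm³, giving 100 per mm². Two 15 μm somata touch when their centres lie within 15 μm, so each needs a clear area of about 700 μm². With random placement, we expect 1.4 neighbours in that area in the nucleus and 0.07 in piriform. The chance of being isolated is therefore roughly 24% and 93%, respectively. Layering, labelled dendrites and median filtering would tend to worsen the merging, while missing cells between planes would ease it at the cost of losing them.

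Finally, each clump meets the size and roundness filters. It either counts as one cell or is discarded entirely. Uninjected littermates cannot reveal this, because they have no labelled cells to merge.

So we expect roughly 1,500–3,000 counts in the anterior olfactory nucleus, depending on how many clumps survive, and about 1,900 in piriform. The true 3:1 ratio will shrink to roughly 0.8–1.5:1, and the ranking could reverse. To recover it, we should acquire finer optical stacks and segment in three dimensions with splitting of touching cells, then validate against manual counts in the densest fields.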